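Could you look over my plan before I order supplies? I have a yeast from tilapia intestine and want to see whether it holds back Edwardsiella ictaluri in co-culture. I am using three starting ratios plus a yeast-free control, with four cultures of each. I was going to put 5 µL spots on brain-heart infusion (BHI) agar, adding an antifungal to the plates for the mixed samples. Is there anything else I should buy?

Yes, order bovine liver catalase. E. ictaluri can form unreadable patches on standard BHI agar, and the enzyme restores colonies you can count, most likely by removing peroxide.

1. Cool your autoclaved agar to 45–50 °C and add freshly prepared, sterile-filtered catalase to 100 U/mL. Do this for all plates, including the antifungal ones, and keep them cold and unlit.
2. Try a pure culture with and without it. The evidence covers just one strain, so you may drop it if both give equal, cleanly separated counts.
3. Measure recovery on antifungal-catalase agar against agar containing catalase alone. Agreement with standard BHI proves little, since that may undercount too.
4. Put controls and mixtures on the same batch of the validated agar. Without the supplement, any yeast that grows could shelter nearby bacteria and obscure inhibition.
5. Grow at 30 °C, look the next day, and confirm stable numbers at 48 hours. For your spots, CFU/mL is the mean count of separate colonies times the dilution factor, divided by 0.005.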